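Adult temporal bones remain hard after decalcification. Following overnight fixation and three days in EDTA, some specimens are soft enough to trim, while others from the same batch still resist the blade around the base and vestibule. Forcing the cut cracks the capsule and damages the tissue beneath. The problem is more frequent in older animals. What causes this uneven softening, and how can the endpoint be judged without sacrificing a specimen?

The likeliest cause is incomplete decalcification. EDTA works inward, so the thick base and vestibule finish last, especially in older, denser bone. Three days is marginal even for mice, and crowding or stale solution adds variation.

- Trim surplus bone, remove the stapes and open the round window.
- Rock each specimen at room temperature in at least 20 volumes of 10% EDTA, pH 7.4, changed daily.
- Allow roughly five to seven days for older mice and two to four weeks for guinea pigs.

X-ray or micro-CT gives the surest endpoint, when no mineral remains. Otherwise, gently press spare bone beside the vestibule, which should feel rubbery throughout, then allow one more day. If the blade meets resistance, return the specimen to EDTA, since extra days do little harm after good fixation.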